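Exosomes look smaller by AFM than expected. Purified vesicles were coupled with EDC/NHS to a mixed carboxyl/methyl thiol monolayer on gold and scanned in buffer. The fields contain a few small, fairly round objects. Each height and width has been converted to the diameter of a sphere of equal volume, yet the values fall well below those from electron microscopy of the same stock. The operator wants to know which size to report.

Remount fresh vesicles on mica coated with poly-L-lysine and glutaraldehyde. Incubate freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% aqueous glutaraldehyde, then about 15 µL of vesicles in amine-free buffer. Allow 30 minutes each, rinsing thoroughly with PBS at pH 7.2 after each. Image under PBS in tapping mode within a day.

The gold chemistry seems gentle because it has no polycation, but hydrophobic contact and direct amide bonds probably pull membranes flat. It can capture fewer vesicles and roughly halve their apparent size, possibly through rupture or selective capture. A volume calculation cannot restore missing material, and round objects may just be fragments.

For about 100 particles, calculate (D²H)^(1/3) from height H and tip-corrected diameter D. Plot H/D against this size, since a downward slope means that larger vesicles flatten more. Evidence for this surface preference is limited, so report sizes from whichever surface better matches your electron microscopy. Describe shapes as immobilized, because even on coated mica H/D stays near 0.6–0.7.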